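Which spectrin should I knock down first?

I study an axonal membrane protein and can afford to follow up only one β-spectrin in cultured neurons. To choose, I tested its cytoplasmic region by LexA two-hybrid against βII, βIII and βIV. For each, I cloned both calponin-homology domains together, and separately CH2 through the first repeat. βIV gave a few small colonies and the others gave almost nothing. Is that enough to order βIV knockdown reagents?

A two-hybrid prey can contain a good binding site together with an element that suppresses it. In βI- and βII-spectrin, the first helix of CH2 can act this way, and removing CH1 alone does not fully relieve it. All six of your preys retain the corresponding helix, so your best partner could be among the negatives. Hold the order until you have tried preys that start inside CH2.

First, align your spectrins with mouse βII and mark the helices. For each, build the equivalent of βII 185–411. This removes CH1 and the first CH2 helix while preserving the rest of CH2, the linker and the first repeat, across which a site may extend. That small extra deletion can change faint growth into strong growth.

Next, pair each with the equivalent of 169–411, which tests the helix's effect and covers binding that requires intact CH2. Your existing clones will do if the ends match. Add a junction fragment equivalent to 231–349, or the whole region if you suspect CH1 binding.

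Then compare them on 0, 1, 2, 5, 10, 30, 100 and 200 mM 3-aminotriazole. This gives a ranking, not binding constants. Confirm that weak preys are expressed. Compare the truncated paralogues with each other and test bait point mutants, because indiscriminate growth could reflect a sticky, broken fold.

If you can screen random fragments, take the largest start and smallest end among positives as the shared region, remembering that it may be insufficient alone. If many positives stop short of the same position, look for an inhibitor beyond it, using matched clones to rule out library bias.

Finally, choose a spectrin that interacts specifically and is present where your protein is. The helix effect may not extend to every paralogue or partner, and only the neuronal work can establish relevance.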